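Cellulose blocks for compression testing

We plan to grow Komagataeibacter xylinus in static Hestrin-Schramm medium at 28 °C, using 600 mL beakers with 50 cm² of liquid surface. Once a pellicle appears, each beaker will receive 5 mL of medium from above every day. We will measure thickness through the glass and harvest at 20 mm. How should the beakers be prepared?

A quick reading through the glass would mistake stacked, unbonded sheets for one block. Even this 1 mm daily feed submerges an unsupported pellicle.

1. Fix stainless steel mesh at the inoculated medium's meniscus before growth appears, and leave it there. It stops the first pellicle sinking.
2. Use a 1 mm aperture, which allows attachment and easier release. Cellulose doesn't adhere at 0.18 mm, and 2 mm loses more at harvest.
3. Once the pellicle forms, add the daily 5 mL to thicken it as one slab.
4. Peel it off at 20 mm.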